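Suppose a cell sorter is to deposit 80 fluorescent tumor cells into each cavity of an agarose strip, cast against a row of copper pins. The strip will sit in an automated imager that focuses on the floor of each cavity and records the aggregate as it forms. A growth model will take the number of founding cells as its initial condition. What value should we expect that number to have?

Count the cells that stay outside the aggregate, through the cavity's entire depth, and take them away from the number delivered. The need for this follows from what each instrument records.

The sorter registers cells sent toward a cavity. Let D be the number that arrive. Before appreciable division or death, each is either among the A cells in the aggregate or among the W cells elsewhere in the cavity. Therefore:

D = A + W, so A = D − W.

Since W cannot be negative, D is an upper bound on A. Setting A to 80 assumes that W is zero, and neither instrument tests this. The sorter cannot tell where a cell comes to rest, and an image focused on the floor misses cells higher up.

Now write the stranded fraction as f = W/D, giving A = D(1 − f). In agarose cast on copper, sidewalls can retain roughly 0.1 to 0.5 of the cells. If all 80 arrive, the aggregate may thus begin with only about 40 to 70. The overstatement is D/A = 1/(1 − f), which reaches about twofold. Delaying the first image will not remove it, as most retained cells remain off the floor three days later.

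The range shows what is at stake, but it cannot supply f for this strip. Measure the terms directly:

1. Sort test deposits onto a slide and count them to obtain D.
2. Sort into about five spare cavities with the same settings.
3. After about two hours, step the focus from rim to floor to obtain W.
4. Repeat the following day to see whether W persists.
5. Calculate A, and report it alongside D and the time of observation.

If W is essentially zero, initialize the model with D. Otherwise initialize it with D − W, and if W stays large, try air-formed wells beside the strip to see which collects better.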